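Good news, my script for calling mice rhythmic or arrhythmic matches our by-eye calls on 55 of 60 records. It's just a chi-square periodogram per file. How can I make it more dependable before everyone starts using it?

Start with the five disagreements. If they are borderline by eye too, add an "uncertain" category for manual review rather than tuning until all 60 match.

- Fix the settings, for example ten days of DD after skipping the first two, six-minute bins and a 20 to 28 hour search.
- Score the last ten days separately too, since early cycles can hide a later loss. Some mutants lose wheel rhythms late yet keep weak home-cage rhythms. This varies, so check your own long records.
- Correct for testing many periods and require a minimum height above threshold, since bouts of activity can produce false peaks. Shuffling one-hour blocks gives a useful null.
- Flag gaps, short records and low counts, so a dead sensor never becomes an arrhythmic mouse.
- Save the actogram, period, peak height, sensor type, days scored and script version with each call.

Then freeze it and test on fresh records, including weak rhythms, scored blind by two people. Matching them as often as they match each other is good enough.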